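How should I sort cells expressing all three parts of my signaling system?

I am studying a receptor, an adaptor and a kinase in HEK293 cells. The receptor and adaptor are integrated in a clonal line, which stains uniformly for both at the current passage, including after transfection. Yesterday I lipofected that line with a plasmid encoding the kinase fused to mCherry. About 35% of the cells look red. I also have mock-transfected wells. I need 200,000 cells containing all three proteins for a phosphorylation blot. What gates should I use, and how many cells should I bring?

Most people would simply sort the live mCherry-positive cells, and for your experiment that is correct.

A single color becomes unreliable when it has to vouch for several transiently transfected plasmids. With three premixed plasmids, something like half of the expressing cells may lack detectable expression of at least one, so you would give each its own reporter and gate on them all. But your receptor and adaptor are integrated, and you have shown that they are uniformly expressed. Only the kinase depends on transfection, and it carries the fluorescent tag itself. A red cell can therefore be taken to have all three proteins.

Here is how to run the sort.

1. Harvest the transfected and mock wells gently, resuspend the cells in sorting buffer, and pass them through a strainer.
2. Add a viability dye that is well separated from mCherry, such as DAPI.
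3. Exclude debris by forward and side scatter, remove doublets by pulse area against height, and keep the dye-negative cells.
4. Set the mCherry threshold just above the background of the mock-transfected cells.
5. Read the positive fraction on the sorter, since estimates made by eye are rough. The starting number you need is your target divided by the product of the positive fraction and the expected recovery. At 35% positive, and allowing for losing half during sorting, that is 200,000/(0.35 × 0.5), or about 1.2 million live single cells. Bring extra if viability is poor.
6. Collect the positive cells into cold buffer, and rerun a small aliquot to check purity.
7. Pellet the rest promptly and lyse them with protease and phosphatase inhibitors. Put mock cells through the sorter too, since handling can alter phosphorylation.

You can report the mCherry-positive percentage as the fraction expressing the complete system, with no further reporters or correction.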